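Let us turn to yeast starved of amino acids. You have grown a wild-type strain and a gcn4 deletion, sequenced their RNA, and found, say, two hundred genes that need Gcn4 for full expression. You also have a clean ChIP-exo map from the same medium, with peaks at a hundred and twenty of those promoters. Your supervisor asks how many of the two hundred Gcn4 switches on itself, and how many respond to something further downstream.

Answer "a hundred and twenty direct, eighty indirect" and you may badly undercount the direct targets. A peak requires the protein to be bound, crosslinked and reached by an antibody, and the last two can fail while the first holds. For some factors, around a third of occupied sites can go unseen, often near transcription starts, possibly because initiation machinery is in the way. The evidence for that figure is narrow, so ask how many independently established Gcn4 targets your map recovers.

Now search every promoter for the motif, including just downstream of the start. A peak over a motif means likely direct. Having neither means likely indirect. A motif alone makes the gene a candidate, especially if the match is proximal and the gene makes amino acids. We say only candidate because short motifs arise by chance.

Next, open somebody else's good ChIP dataset. It may fill many gaps, although failing twice does not prove a site empty. Keep the remaining candidates until you mutate their motifs or try UV footprinting, which detects binding through altered pyrimidine dimer formation and needs no fixative or antibody.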